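Dear Mara,

Two protein chains weigh the same whether stretched out or folded like hairpins. A mass measurement can therefore seem to confirm an extended crystal structure and a matching prediction, both of which probably favour the same wrong packing. X-ray scattering in solution exposes the shorter shape. Agreement means little until some test could have contradicted it.

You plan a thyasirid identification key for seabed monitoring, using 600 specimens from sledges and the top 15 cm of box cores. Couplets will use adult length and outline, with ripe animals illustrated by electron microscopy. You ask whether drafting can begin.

You too have three witnesses that might all overlook one alternative, and so agree regardless. Sledge and core resemble crystal and prediction: both could miss large clams, perhaps deeply buried or scarce ones. Ripeness, like mass, fits either answer, since growth can continue after maturity. Your key might then send large, more angular individuals to another species.

Small, ripe thyasirids, however numerous, don't fix final size or shape. Before drafting, borrow material from trawls that dug up abundant sediment. Match large shells to small by prodissoconch, the retained larval shell, or by DNA, and key each growth stage. If no such lots exist, drop maximum length as a deciding character and warn users that larger, differently shaped individuals may occur.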